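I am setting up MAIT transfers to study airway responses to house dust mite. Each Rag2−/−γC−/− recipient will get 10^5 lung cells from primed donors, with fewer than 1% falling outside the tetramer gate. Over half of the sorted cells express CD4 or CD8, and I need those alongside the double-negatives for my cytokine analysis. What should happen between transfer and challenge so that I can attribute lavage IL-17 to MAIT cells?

Give 0.1 mg anti-CD4 plus 0.1 mg anti-CD8 intraperitoneally on day 2, repeat once on day 5 or 6, and challenge no earlier than day 14. Otherwise, rare conventional T cells can expand and contribute IL-17.

It sounds as though only double-negatives would remain, but target expression does not predict lasting loss here. Expect conventional cells to vanish and all three MAIT subsets to establish in roughly normal proportions, with overall frequency little changed. Modest shifts have not been excluded, so check subset counts against a few untreated recipients.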